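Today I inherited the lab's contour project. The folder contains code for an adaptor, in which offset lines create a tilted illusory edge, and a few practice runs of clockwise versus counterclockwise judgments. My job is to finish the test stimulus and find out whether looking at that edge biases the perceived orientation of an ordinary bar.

The standard choice would be a bar on gray, but that swaps the surroundings as well as the contour. Unlike surroundings weaken aftereffects even when average luminance agrees, so I couldn't interpret a null.

I'll therefore reuse the adaptor code with the offset set to zero, interleave the resulting lines halfway between the old positions, and paint the bar last. I'll make it black, since other contrasts and polarities would need piloting.

Could crossings distort the tilt? I'll add a copy with a clear corridor around the bar and uneven line ends. I also need deliberately dissimilar displays, so I'll use gray and jittered orthogonal segments at the same mean luminance. The segments should total the same length as the corridor version's lines.

Lines might bias apparent vertical by themselves, so every display gets its own unadapted baseline to subtract. Everyone will do all conditions in counterbalanced order, letting me compare shifts directly.

I expect modest transfer beside a bar-to-bar reference. Support for this comes from few observers, so I need my own estimate.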